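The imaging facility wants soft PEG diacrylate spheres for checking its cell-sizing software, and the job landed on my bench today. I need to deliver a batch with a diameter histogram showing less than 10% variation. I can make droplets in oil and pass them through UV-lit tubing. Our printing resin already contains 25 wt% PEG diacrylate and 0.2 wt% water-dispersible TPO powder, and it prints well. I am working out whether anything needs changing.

That powder is mostly surfactant, and even 0.1 wt% can lower interfacial tension enough to cause jetting and scatter my diameters. Good prints say nothing about this. I will mix fresh resin at the lowest loading that reliably gels, trying 0.001 wt% powder first. To secure the cure, I will keep the monomer at 25 wt% and make lit volume divided by total flow about 20 minutes. Those figures are borrowed from a different monomer, so I must verify sizes and FTIR conversion. Undercured spheres get more time before more powder.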